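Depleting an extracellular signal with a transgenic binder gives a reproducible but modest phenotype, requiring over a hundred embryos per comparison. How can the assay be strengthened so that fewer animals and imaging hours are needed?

My first move would be to sensitise the background by removing one copy of the ligand gene, ideally placing the tagged allele over a null. Signalling often has spare capacity, so the same depletion does more near threshold. Doubling the effect cuts the numbers roughly fourfold if the scatter stays the same.

- If your binder recognises a tag, eliminate any untagged ligand, including maternal supply, because it escapes capture.
- Increase capture with a second transgene copy or a stronger, earlier driver, preferably in or beside the source cells. If bound ligand can still signal, try a binder that blocks receptor binding or promotes degradation.
- Measure closer to the signal. A phosphorylated effector or nascent target transcript usually changes more than final morphology, especially at the edge of the responding domain and before feedback compensates.
- Reduce scatter with tight staging, sibling controls and an internal reference, such as an unaffected side or compartment.
- Save microscope time by mounting embryos in arrays and imaging one informative stage at the lowest adequate resolution.

Pilot one versus two ligand copies, each with and without binder, at about 15 to 20 embryos per group. Choose the largest difference relative to the standard deviation with healthy controls, then confirm it in fresh clutches. A difference of one standard deviation needs about 17 per group for 80% power. If ligand dosage does little, try a receptor heterozygote or a low inhibitor dose.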